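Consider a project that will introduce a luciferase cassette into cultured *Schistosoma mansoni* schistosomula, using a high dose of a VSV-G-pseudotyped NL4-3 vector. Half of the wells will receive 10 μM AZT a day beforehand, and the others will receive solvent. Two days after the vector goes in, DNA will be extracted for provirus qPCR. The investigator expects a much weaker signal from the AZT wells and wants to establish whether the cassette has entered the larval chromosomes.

Expect the two sets of wells to look alike. In these intact larvae, AZT does not detectably reduce the provirus signal, and neither does nevirapine or the integrase inhibitor 118-D-24. Sequencing of untreated larvae nevertheless shows integration. The reason is unknown, but an investigator who trusts the drug comparison may discard a successful experiment. The best available approach uses heated vector and junction sequencing, neither of which requires drug delivery.

1. Treat the vector with DNase and divide it into matched doses. Heat one at 65°C for two hours, then expose parallel batches of larvae.

2. Measure early and late vector cDNA at 24–48 hours. The heated group should lie near background. Since heating can also prevent entry, this comparison cannot rule out DNA brought in by intact particles.

3. Preamplify between the vector and abundant host retrotransposons, using two independent anchor sets, and follow with vector-specific qPCR. Calculate enrichment as preamplified copies divided by copies in equally diluted, unamplified DNA. The active group should clearly exceed the heated group.

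4. Sequence vector–genome junctions. Accept reads containing the vector end and at least 30 uniquely mapped host bases at mapping quality 30. Remove duplicates and merge sites within 250 bases.

5. Tally the junctions in which the final CA of the long terminal repeat directly adjoins host DNA. These carry the signature of integrase and deserve the most weight. Expect about a tenth to qualify. The remainder may be integrase events with unclear boundaries, host repair products or library artifacts.

A signal that survives heating or yields no junctions should first raise suspicion of plasmid carryover or unintegrated DNA. Anyone keeping the AZT wells should run the same stocks and PCR in mammalian cells, and abandon the larval drug control if only the mammalian signal drops.

Conclude that the cassette has integrated when a heat-sensitive signal comes with CA junctions, and report those apart from other junctions and total PCR signal.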